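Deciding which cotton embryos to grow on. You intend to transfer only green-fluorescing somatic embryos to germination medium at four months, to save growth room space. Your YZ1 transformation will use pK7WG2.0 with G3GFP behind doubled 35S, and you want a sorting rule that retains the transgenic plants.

Replace G3GFP with sfGFP or Clover before transforming. All three glow strongly in callus, but G3GFP turns pale by the four-month embryo stage, so sorting on its signal risks throwing away transformants. The other two stay bright with the same promoter, which rules out a general promoter shutdown. Maintain several independent lines, and assess any unfamiliar variant in embryos from multiple lines before trusting it for sorting. With sfGFP or Clover in place, transfer the embryos that clearly outshine empty-vector controls.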